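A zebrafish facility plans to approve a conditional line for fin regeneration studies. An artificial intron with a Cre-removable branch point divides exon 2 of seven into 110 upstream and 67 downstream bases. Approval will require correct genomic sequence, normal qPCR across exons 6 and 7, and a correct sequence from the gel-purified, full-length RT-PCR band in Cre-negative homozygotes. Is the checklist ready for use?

Both RNA tests look for something normal in what may be a mixture. Inserting splice signals can create several products, and neither counting a shared region nor picking out the expected band reveals what fraction is intact.

In these fish, the inserted donor might connect directly to exon 3, leaving out the 67 bases. A partly impaired line could pass every test and then supply misleading controls.

Mouse alleles can lose the downstream portion this way, from some messages before Cre and almost all after it. Other insertions seem to splice normally, so the possibility needs testing in zebrafish.

The site itself is well chosen, because losing 67 bases shifts the frame, although the early stop should be verified. Extend the checklist to wild-type, unrecombined and recombined fish. Amplify from exon 1 to several downstream exons, and sequence minor bands too. Finally, quantify the junction between the 67 bases and exon 3. If, as a percentage of wild type, it falls below the distant assay before Cre, flag the line as possibly impaired and require both wild-type and Cre-negative controls.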